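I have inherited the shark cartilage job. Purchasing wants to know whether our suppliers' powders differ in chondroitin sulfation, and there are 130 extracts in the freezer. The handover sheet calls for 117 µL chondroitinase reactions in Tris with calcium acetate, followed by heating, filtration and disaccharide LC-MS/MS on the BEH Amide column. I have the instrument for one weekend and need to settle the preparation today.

My comparison needs the isomers to stay apart until Monday. Heating takes care of the enzyme, but what happens to the calcium? It passes through the filter and gets injected. BEH Amide is said to lose separation rapidly on these digests without EDTA, and I could mistake merging peaks for a supplier difference.

So I will add EDTA to 2.5 mM, waiting until digestion ends to leave calcium available during the reaction. With 100 mM stock, I need 117 × 2.5/97.5 = 3 µL per well, including blanks and calibrators.

Is that an excess? Cartilage can carry minerals. I must add extract calcium × extract volume / digest volume to the buffer calcium, and allow for magnesium.

Next come ten sealed minutes at 95 °C, centrifugation, filtration and 1:1 dilution with acetonitrile. I will order 30 kDa regenerated cellulose plates, as polypropylene and polyethersulfone ones may contribute PEG-like contamination.

The column benefit has never been quantified as far as I know, and cartilage needs its own validation. I will reinject a pooled extract regularly and chart retention, width and resolution.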